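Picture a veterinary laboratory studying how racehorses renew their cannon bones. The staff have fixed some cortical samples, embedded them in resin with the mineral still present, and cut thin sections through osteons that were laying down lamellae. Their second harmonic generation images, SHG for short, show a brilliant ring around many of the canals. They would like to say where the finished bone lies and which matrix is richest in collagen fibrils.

SHG depends on the ordering of collagen molecules, and molecules can be ordered before they have assembled into fibrils. That appears to be the state of deep osteoid, the unmineralized layer lying against bone. Mature bone has far more fibrils, yet its mineral may suppress the signal. So expect the osteoid to be the brighter of the two. Call that ring finished bone, and you rank fibril content backwards and push the mineralization front something like 8 µm into the canal.

How would you do it properly? Begin with an unstained section, 4 µm thick. Excite at 910 nm, collect at 450–460 nm, and frame ring and bone together, adjusting the gain so the ring does not saturate.

Now comes the essential part. Map calcium and phosphorus on the very slice you imaged, because even its neighbor differs too much. Line up the pictures by their osteocyte lacunae. Do not match the canal walls, since the mineral map may not show osteoid. The bordering band with SHG but hardly any mineral is provisionally deep osteoid, though some forming surfaces have none.

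Next, rotate crossed polarizers. The deep layer has birefringent bands continuous with the lamellae, whereas superficial osteoid stays dark. Choose neighboring patches of deep osteoid and bone with similar lamellar orientation, subtract background from each, and divide osteoid by bone. You should get more than one. Handle the roughly 10 µm over which calcium rises as its own zone. Finally, examine the fibrils directly by transmission electron microscopy, expecting few in the ring.

The evidence here is thin, so measure that ratio across your own horses. Dimming by mineral is a hypothesis you could explore by decalcifying a section and imaging it again. And do not presume this ordering in thick samples, decalcified tissue, woven bone or superficial osteoid.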